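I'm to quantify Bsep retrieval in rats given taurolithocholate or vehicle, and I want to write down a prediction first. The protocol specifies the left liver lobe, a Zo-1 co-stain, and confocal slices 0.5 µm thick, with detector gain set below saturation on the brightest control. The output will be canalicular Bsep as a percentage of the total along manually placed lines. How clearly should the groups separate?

Clipped peaks would be the obvious threat, but the gain setting takes care of those.

What bothers me is counting the interior of a channel as though it were all wall. A fine slice catches a different amount of wall each time, so darkness from missing wall gets confused with darkness from missing protein.

For me, that means vehicle canaliculi cut through lumen looking like treated ones whose microvilli have lost Bsep. This is probably why the percentage performs poorly, especially with manual lines. I predict weak separation or none, even with real retrieval.

I'll get a clearer answer by dropping the center and reading Bsep where Zo-1 locates the membrane. I need two junction peaks within 15% in height, with a deep valley and flat tails. Taking both sides together, I'll divide Bsep in the 0.5 µm around each peak by that in the next 0.5 µm plus a deeper 1 µm of cytoplasm. If retrieval is marked, a fall of roughly a quarter to a third is plausible. Single profiles will still overlap, so I'll compare the groups using each rat's mean junction ratio.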